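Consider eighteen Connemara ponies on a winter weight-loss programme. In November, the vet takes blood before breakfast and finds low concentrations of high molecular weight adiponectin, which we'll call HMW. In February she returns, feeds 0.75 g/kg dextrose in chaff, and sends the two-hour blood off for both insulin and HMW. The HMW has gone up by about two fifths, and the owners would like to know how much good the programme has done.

Numbers like these arise from two things added together: the pony's resting concentration and its response to that morning's dextrose. The meal can raise HMW by a fifth to a half, though total adiponectin hardly shifts. So February's entire improvement might be two hours old.

The vet should withhold hay and concentrates for at least three hours, matching November's conditions, and take the HMW sample before offering any glucose. Stored pre-meal plasma from February would also serve. Until she compares resting with resting, she cannot tell the owners whether the programme raised HMW.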